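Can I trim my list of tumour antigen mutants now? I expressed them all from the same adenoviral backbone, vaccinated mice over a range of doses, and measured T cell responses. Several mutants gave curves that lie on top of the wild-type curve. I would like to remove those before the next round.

First retest the tied mutants against wild type in a weaker format, such as an intramuscular prime and boost with 1.5 µg of mRNA in lipid nanoparticles. Confirm that wild type responds above background but clearly below its adenoviral level. A potent vector can conceal an advantage throughout a titration, possibly because dilution leaves fewer transduced cells without reducing each cell's antigen output. Evidence for this is limited. For mutations aimed at antigen-presenting cells, also compare the vectors in human dendritic cells. Remove a mutant once these comparisons exclude a worthwhile gain.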